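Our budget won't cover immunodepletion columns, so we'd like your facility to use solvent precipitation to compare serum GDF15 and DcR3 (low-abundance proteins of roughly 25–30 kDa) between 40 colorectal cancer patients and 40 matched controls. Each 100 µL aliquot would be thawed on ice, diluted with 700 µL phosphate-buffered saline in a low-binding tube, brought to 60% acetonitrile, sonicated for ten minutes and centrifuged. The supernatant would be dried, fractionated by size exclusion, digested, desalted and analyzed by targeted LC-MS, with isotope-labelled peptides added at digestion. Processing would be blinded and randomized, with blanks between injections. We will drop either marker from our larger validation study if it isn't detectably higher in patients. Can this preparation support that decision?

Dropping a marker after a negative result requires that the preparation would have preserved a real difference. Blinding, randomization and blanks address handling bias and carryover, so the question is how much of each protein reaches the instrument.

At an illustrative 1 ng/mL, 100 µL of serum contains 100 pg, or about 4 fmol of a 25 kDa protein. Targeted LC-MS can detect that amount, but there is little room for loss across precipitation, drying, fractionation and desalting.

Acetonitrile at 60% removes albumin by making it insoluble, and it does not act as a clean size filter. Peptides and some small proteins stay dissolved, whereas many proteins of 25–30 kDa precipitate. Dilution and sonication might release targets from carriers, but cannot ensure their solubility. Moreover, diluting with saline keeps the salt concentration near physiological before the solvent is added, screening the charge repulsion that helps keep proteins apart. Substantial loss into the pellet is therefore a serious risk for both markers.

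The labelled peptides would not reveal this loss, because they enter after the pellet has been discarded. They could give excellent signals in samples retaining almost no target.

Equal losses in both groups might seem to cancel, but only if the remainder is quantifiable. Nor is equality assured, since cancer can alter albumin and acute-phase proteins, and hence co-precipitation. A real elevation could consequently appear as no difference, or as no signal in either group.

This preparation therefore cannot support dropping either marker. Measure both in unprecipitated serum with sandwich ELISAs instead, first confirming spike recovery and dilution linearity in patient and control pools. Eighty samples in duplicate need two or three plates per marker, which is likely to cost less than eighty fractionations and LC-MS analyses.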